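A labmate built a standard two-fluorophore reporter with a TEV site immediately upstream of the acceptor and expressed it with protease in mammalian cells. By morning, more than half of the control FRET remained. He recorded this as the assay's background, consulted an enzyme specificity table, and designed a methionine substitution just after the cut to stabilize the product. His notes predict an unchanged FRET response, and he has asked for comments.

The supposed background should be treated as uncleaved reporter. Full cleavage takes corrected FRET almost to zero, so the fraction of control FRET remaining estimates the fraction still intact. A neighboring fold can keep cutting slow all night, and adding methionine may then push FRET almost back to control, whatever the table permits. He should preserve the original glycine and follow it with approximately ten residues of charged spacer, which can also protect the product. Because contexts differ, he should verify the improvement at a matched, subsaturating protease dose.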